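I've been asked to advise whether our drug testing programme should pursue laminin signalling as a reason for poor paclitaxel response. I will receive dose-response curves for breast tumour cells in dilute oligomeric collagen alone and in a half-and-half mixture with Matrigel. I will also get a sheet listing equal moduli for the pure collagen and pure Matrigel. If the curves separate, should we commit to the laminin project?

My recommendation hangs on a number the sheet won't contain, the modulus of the mixture. Half-and-half is softer than pure collagen when the ingredients are 0.9 mg/mL pig skin oligomer and equally stiff growth factor reduced Matrigel. I need to check our version, or I could be backing a laminin project on the strength of a stiffness effect.

I'll agree a tolerable gap with the team first, because a non-significant difference would settle nothing. Then I'll request triplicate G′ readings of both pure gels and the mixture, using the assay's Matrigel lot. Samples should polymerise on the rheometer for 30 minutes at the assay's gelling temperature and be read at 1 Hz and 1% strain.

Mixing halves our collagen, so doubling the stock is my first thing to try if the blend is soft. Only new readings will tell me whether that works. I also want confocal reflection images, as fibrils could still differ.

If the curves separate in gels that demonstrably match, I'll support testing laminin as a candidate. Otherwise I'll flag any stiffness confound and advise against committing yet.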